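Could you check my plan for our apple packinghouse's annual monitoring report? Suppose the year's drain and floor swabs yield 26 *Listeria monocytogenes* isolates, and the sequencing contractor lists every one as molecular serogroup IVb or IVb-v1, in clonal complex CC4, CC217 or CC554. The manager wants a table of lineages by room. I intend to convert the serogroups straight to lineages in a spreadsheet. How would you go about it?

A quick conversion overcounts lineage I when a collection includes lineage III strains that type as IIb. Such strains occur in apple packinghouses. They carry ORF2819, the marker behind the IIb call, and a core-genome tree is the way to separate them from the lineage I strains with the same serogroup.

Your list would contain no IIb isolates, however. All 26 would be IVb or its variant IVb-v1, and CC4, CC217 and CC554 are established lineage I complexes. The serogroup and the clonal complex therefore give the same answer, and the spreadsheet is enough.

Give each isolate a row with its room, swab site, molecular serogroup and clonal complex. Keep IVb and IVb-v1 distinct, and head that column "molecular serogroup," since it describes genes and is not a result obtained with antisera. Then total the isolates by room, showing the complexes too, because they will tell the manager more about differences between rooms than lineage can.

Go ahead with the conversion and enter all 26 as lineage I.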